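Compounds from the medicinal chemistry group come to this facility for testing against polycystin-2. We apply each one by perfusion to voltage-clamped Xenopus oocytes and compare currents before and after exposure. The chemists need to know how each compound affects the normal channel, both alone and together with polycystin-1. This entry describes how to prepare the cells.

Customary three-day cultures leave wild type looking silent, inviting a misleading switch to F604P.

1. Inject 90 ng of wild-type mRNA. F604P can misrepresent regulation, since kappa signal peptide polycystin-1 decreases its inward current but increases wild type's.
2. Wait seven days, because this dose alone is undetectable at days 3–5.
3. Record in buffered 100 mM NaCl, leaving out calcium because it inhibits the current.
4. Before testing compounds, require current above same-age water controls and suppression by 1:1 dominant-negative D643K. Old cells can leak, and this schedule has only one laboratory's support.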